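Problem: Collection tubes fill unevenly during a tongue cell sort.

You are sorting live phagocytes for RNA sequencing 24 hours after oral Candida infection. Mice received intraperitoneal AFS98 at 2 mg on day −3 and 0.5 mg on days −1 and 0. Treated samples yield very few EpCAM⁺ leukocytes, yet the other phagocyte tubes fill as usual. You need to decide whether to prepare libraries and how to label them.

Likely cause: The treatment worked. EpCAM marks the tongue's Langerin⁺ dendritic cells, which this schedule largely eliminates. Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells persist at about control levels, however thoroughly CSF1R blockade empties other organs of macrophages.

Confirm this before committing the samples.

1. Check tissue release. If controls also lack EpCAM⁺ leukocytes, suspect the digest. Remove muscle, mince, and use trypsin at 1 mg/ml, collagenase IV at 2.4 mg/ml and DNase I at 37°C for 45 minutes. Filter and stain, omitting density separation.
2. Select live CD45⁺CD11c⁺MHCII⁺ cells and draw four gates using CD11b and EpCAM, which substitutes for Langerin in live sorts.
3. Remove any rule that sends CD64-high cells to a macrophage tube. It would also capture Langerin⁺ dendritic cells, which express Zbtb46, unlike either Langerin⁻ subset.
4. Separate Ly6C⁺CCR2⁺ cells. Monocyte recruitment continues under blockade and can top up the CD11b-high Langerin⁻ fraction.
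5. Count an aliquot with beads, since sort yields are unreliable measures of abundance. Use infected, isotype-treated mice as the reference, because infection alone reduces Langerin⁺ cells and increases Langerin⁻ cells.
6. Run uninfected animals with and without AFS98 to see what happens to residents alone.
7. Accept the treatment if the Langerin⁺ population has collapsed, preferably with confirmation in stained epithelial sheets.

Labeling: Name each library by its markers. In particular, leave the lineage of the CD11b-low Langerin⁻ fraction open, because it is F4/80-high but depends on Batf3. Surviving cells are worth sequencing, as blockade could alter their function without changing their number.

Limits: The pattern has been characterized only for this schedule and harvest time. Similar counts do not rule out partial depletion and say nothing about macrophages outside your gate. Recount every subset if you extend dosing or change tissue.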